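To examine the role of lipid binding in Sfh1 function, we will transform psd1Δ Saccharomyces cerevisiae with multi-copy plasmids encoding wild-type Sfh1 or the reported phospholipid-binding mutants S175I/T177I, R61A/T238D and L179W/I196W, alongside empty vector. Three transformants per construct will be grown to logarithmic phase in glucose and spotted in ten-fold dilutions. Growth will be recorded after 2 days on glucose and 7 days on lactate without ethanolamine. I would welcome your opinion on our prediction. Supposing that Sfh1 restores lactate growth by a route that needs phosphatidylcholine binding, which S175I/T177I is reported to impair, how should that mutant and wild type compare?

I start with the plasmid, which has to yield folded Sfh1 before lipid binding matters. Could S175I/T177I simply leave too little protein? The substitutions add bulk within the lipid-binding cavity, which can obstruct a headgroup without unfolding the protein, and multi-copy expression gives some margin against modest losses. Severe depletion seems unlikely, and it would also reduce rescue, so it would not reverse the prediction. An immunoblot showing comparable soluble protein would help attribute the failure to binding.

Next I follow phosphatidylethanolamine. Without Psd1 or added ethanolamine, cells depend mainly on Psd2, whose output generally suffices on glucose but supports respiration poorly. Could lipid carried over from the glucose culture disguise a failure? It might permit a few divisions, but growth dilutes it long before the weaker spots form colonies, and the empty vector shares that carryover.

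On your supposition, I expect wild-type Sfh1 to give clear lactate growth further down the dilution series at 7 days, while S175I/T177I grows poorly, at or near the empty-vector level. Residual binding could give slight rescue. Both should grow similarly on glucose at 2 days. That pattern would fit a requirement for the phosphatidylcholine-binding site, without showing that phosphatidylcholine is the lipid delivered.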